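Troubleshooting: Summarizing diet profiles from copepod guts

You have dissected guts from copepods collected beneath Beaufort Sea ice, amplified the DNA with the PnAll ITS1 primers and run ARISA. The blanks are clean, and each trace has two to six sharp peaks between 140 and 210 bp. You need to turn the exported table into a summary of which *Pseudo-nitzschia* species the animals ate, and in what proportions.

Identify the peaks before counting them. PnAll also amplifies *Fragilariopsis oceanica*, a diatom common around sea ice, and its 190 bp product passes a size filter. Including it adds a false *Pseudo-nitzschia* species to the diet. If it supplies half the signal, it also halves every true proportion.

Correct your sizes against sequenced products, keeping 1 bp bins, and then sort the peaks into three groups.

- The targets are *P. pungens* (142 bp), *P. obtusa* (147), *P. seriata* (150 and 151, counted once), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). *P. australis* shares 150 bp.
- The 190 bp peak is *F. oceanica*.
- Everything else stays unassigned, since other polar genera may amplify too.

Count only targets for richness, and divide each target's signal by their sum. Report the other groups separately as shares of total signal. Repeat the calculation with unassigned peaks included, and sequence any that alter the interpretation. The proportions describe amplified ITS1 copies that survived digestion, so do not read them as cells eaten.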